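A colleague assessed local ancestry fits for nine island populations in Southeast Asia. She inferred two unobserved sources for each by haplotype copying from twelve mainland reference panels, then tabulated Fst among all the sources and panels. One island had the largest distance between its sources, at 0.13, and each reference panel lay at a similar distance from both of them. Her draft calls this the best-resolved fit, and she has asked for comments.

The similar distances from each panel to both sources are the warning sign. Copying separates ancestries by their different affinities to donors, and these donors offer little difference. A source Fst of 0.13 does not make up for that. Among real populations, this statistic may barely track expected accuracy at all.

Her table already contains what she needs. For each panel, she should subtract its Fst to one source from its Fst to the other, square the difference, and divide by the mean of those two values. The average across the twelve panels is Rst. She should rank all nine islands on it, as there is no established threshold.

If her favoured island ranks low and has low expected accuracy, inadequate panels are the likely explanation. High expected accuracy would not clear it, because poor panels can produce overconfidence. She should check whether the same panel is nearest to both sources, obtain an independent admixture date, and run simulations with the true sources excluded from the donors. The revision should present Rst as a rough diagnostic with limited validation.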